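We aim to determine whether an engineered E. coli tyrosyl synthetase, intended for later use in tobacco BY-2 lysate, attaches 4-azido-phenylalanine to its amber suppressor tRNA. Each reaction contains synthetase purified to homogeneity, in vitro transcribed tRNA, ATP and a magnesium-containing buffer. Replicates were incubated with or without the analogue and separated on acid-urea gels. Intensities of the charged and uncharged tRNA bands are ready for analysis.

The primary analysis will be the ordinary comparison with and without analogue. That comparison can mislead when other synthetases share the tube. In BY-2 lysate, host enzymes appear able to load this azide onto the suppressor, so an analogue-dependent signal can arise even if the added enzyme is dead. These reactions contain no extract and only one synthetase. There is no host contribution to separate, and the existing data can answer the question.

For each lane, we will subtract local gel background and calculate the charged fraction as charged intensity divided by the sum of charged and uncharged intensities. We will then subtract the fraction without analogue from the fraction with analogue, and report the mean difference and its spread across replicates. A consistent increase will be attributed to the engineered synthetase.

The conclusion will cover charging in this defined mixture. Any later claim that the enzyme drives suppression in lysate will require more reporter in a complete reaction than in one from which only the synthetase has been withheld.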